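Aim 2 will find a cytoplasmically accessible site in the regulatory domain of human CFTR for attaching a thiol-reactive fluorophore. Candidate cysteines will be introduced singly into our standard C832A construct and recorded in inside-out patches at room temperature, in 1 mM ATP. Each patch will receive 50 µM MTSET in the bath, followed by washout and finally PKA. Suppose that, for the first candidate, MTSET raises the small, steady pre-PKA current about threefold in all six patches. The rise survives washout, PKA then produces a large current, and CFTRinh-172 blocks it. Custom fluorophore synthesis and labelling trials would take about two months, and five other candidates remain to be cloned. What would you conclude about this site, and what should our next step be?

Six patches gave the same threefold rise from a steady baseline, so chance and drift are unlikely. The rise survived washout, which argues against a reversible effect of a charged reagent and fits covalent modification of a thiol. The large PKA response and its inhibition show that the patches contain working CFTR.

But which thiol was modified? The electrode reports current, and current carries no label saying where MTSET reacted. Replacing C832 removes one reactive cysteine from a protein that has eighteen. Seventeen native cysteines remain, several in cytoplasmic domains, and the bath reaches those domains as well as any associated proteins. If modifying one of them increased basal activity, we could get every observation described without the new cysteine reacting at all. Calling the construct standard does not tell us how it responds to MTSET before PKA.

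Could the small current belong to something else? The inhibitor was applied after PKA, so it mainly identifies the large current. A deteriorating seal would hardly give the same rise six times, but an endogenous channel responding to MTSET could. That possibility and the native cysteines make the same prediction, which is that the rise should also occur without the introduced cysteine. One comparison therefore addresses both.

A fluorophore is bulkier than MTSET and might fit poorly or disturb gating, but that matters only once we know the site reacts. Cloning the other candidates would not settle the question efficiently either, because each would carry the same background.

I would conclude that the site is promising but its accessibility is unproven. Next, run the identical protocol on about six patches of the parent C832A construct, and commission the fluorophore only if the parent's response is absent or clearly smaller. I am fairly sure that a thiol was modified, unsure that it was ours, and very confident that several days of recording are justified before committing two months.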